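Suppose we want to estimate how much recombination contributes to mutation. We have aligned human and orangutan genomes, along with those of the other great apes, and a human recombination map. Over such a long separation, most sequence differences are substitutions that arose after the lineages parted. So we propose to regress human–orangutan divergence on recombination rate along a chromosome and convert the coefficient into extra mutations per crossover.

Before converting anything, remember that this coefficient is a covariance divided by the variance in recombination. It takes its sign from the covariance, and that sign can depend on where you look. There is at least one great ape chromosome whose covariance is positive and increases with split time, until you keep just the middle half. Then it is negative and decreases. The ends have more recombination and faster divergence, and they mask the rest. Our conversion would have crossovers adding mutations in one analysis and removing them in the other. Different labs have reached different results here, so you must run the comparison yourselves.

Start with megabase windows and calculate dXY, the average number of differences per site between populations. Do this for pairs spanning young to old splits. For each pair, multiply the deviations of divergence and recombination from their means, sum the products, and divide by one less than the number of windows. Now do it again between the quarter and three-quarter marks.

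Plot both sets against split time and fit lines. Keep the covariances, because correlations get noisy for close relatives. Draw the same plots with exon density, which on that chromosome gives a decline with or without the ends.

Could a few odd windows be responsible? Resample genomic blocks and refit, giving all pairs the same blocks, because they share data and branches. Then move your boundaries a little, still leaving out the ends. You may claim a reversal when the overall interval is above zero and the inner one stays below. If either includes zero, you cannot tell.

A negative trend might reflect more efficient purifying selection, but lower mutation rates or more constrained sequence could also produce it.

For our orangutan question, then, we report both slopes, and wherever they oppose each other we decline to quote a single number of mutations per crossover.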